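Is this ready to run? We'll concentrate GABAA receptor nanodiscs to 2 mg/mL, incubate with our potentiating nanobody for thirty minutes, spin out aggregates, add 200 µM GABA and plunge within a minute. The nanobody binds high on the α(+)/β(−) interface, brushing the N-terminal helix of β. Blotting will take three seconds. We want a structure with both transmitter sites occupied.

Your schedule lets a stabiliser of the bound shape act before there is anything bound. When that shape has a lid over the binding site, stabilising it early can bar a latecomer, however abundant.

Your nanobody gets half an hour to tilt the β subunit it brushes, which seems to close loop C on the other side. GABA then gets under a minute to enter. You risk a singly occupied receptor whose backbone looks doubly occupied.

So make one change. A potentiator given first can apparently leave the contacted subunit's pocket closed and vacant despite a remote footprint, although the evidence is limited. Preincubate with the 200 µM GABA, keep it present during the thirty minutes with nanobody, and log the timings. Then refine without symmetry and check for ligand in both pockets at one contour, set on the uncontacted site.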